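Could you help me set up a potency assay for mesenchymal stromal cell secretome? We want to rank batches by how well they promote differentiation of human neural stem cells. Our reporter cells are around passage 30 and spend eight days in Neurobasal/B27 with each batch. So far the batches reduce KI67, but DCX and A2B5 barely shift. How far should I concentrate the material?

Hold off on concentrating it, because your recipient cultures may be the limit. With monocyte secretions, Neurobasal/B27 can obscure differentiation although division slows, and late-passage cells can lose their A2B5 response. This is tentative and needs checking for stromal material.

Bring up cells below passage 10 and test one batch in KnockOut DMEM/F-12 plus 2% B27 against your current base. Give both a proven differentiation inducer and dose-matched unconditioned medium. Rank batches in whichever base responds reproducibly to the inducer, and do not treat reduced KI67 as evidence of differentiation potency.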